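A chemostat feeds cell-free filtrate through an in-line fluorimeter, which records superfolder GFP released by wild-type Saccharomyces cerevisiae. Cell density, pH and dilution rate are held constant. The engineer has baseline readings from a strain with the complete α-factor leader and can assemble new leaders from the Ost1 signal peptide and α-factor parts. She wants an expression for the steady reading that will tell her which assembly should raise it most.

Combining Ost1 with the pro region for faster ER exit confuses speed with yield. At steady state, signal is roughly proportional to S × E × (1 − L), for synthesis S, ER entry fraction E and vacuolar loss fraction L. The pro region mainly rescues posttranslational E, which cotranslational Ost1 already makes high. The hybrid increases Vps10-dependent L, so choose Ost1 alone. In Pichia, L is negligible and both work. Reports conflict, so verify by immunoblot. Other proteins, even fluorescent ones, require comparing both designs and the complete α-factor leader for yield and processing.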